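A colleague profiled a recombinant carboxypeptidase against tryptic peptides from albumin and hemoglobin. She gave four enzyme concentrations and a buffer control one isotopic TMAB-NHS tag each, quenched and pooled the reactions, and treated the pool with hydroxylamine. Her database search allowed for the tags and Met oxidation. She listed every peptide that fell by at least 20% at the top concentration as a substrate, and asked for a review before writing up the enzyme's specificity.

The substrate list needs revising, because it assumes that only the enzyme can lower a peak. TMAB-NHS preparations can carry differing amounts of impurities that iodinate Tyr and His or cyanylate Cys. If these consumed 30% of an uncleaved peptide in the top-dose channel alone, she would call it a weak substrate. A loss in the control could instead conceal real cleavage. Hydroxylamine strips tag esters from Tyr but leaves iodine in place.

She should add monoiodination (+125.897 Da) and diiodination (+251.793 Da) on Tyr and His, plus cyanylation (+24.995 Da) on Cys, to her search. The essential change is then to discard all peptides containing those residues, whatever their ratios. Deleting just the modified matches would leave their depleted parents in the table.

Among the survivors, she can compute 1 − enzyme/control, calling 60% or more good and 20–60% weak, provided the loss tracks concentration. Her next replicate should shuffle the tags. The write-up should say that preferences for Cys, Tyr and His were not tested.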